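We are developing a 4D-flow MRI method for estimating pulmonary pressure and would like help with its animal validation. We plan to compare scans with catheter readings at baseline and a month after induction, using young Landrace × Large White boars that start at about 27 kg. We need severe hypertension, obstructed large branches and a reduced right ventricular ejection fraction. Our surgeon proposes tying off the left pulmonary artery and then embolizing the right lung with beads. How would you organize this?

I would drop both the operation and the beads, and embolize with long silk suture. A ligature requires opening the chest, and beads obstruct vessels far smaller than your scan resolves. In these boars, silk by itself plugs large branches from within. Four weeks after induction ends, the obstruction remains, mean pulmonary pressure is around 50 mmHg, and both cardiac output and right ventricular ejection fraction are down.

After the baseline scan, schedule three catheter sessions a week apart. The first treats the left side, the second the right, and the third returns to the left. The artery to the right cranial lobe is always left open.

For each session, cut thirty 15 cm strands of size 0 silk, and expect to use between fifteen and all of them. Under anesthesia, maintain normocapnia on room air and place a sheath in the pulmonary artery. Flush each strand in separately with a 10 mL syringe of saline, watching the hemodynamics as you go.

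Give no more once mean pulmonary pressure is above 40 mmHg in the first session, 45 in the second or 50 in the third. A fall in cardiac output, a mean systemic pressure below 60 mmHg or complete angiographic occlusion ends the session earlier. Deaths occur despite these precautions, so enroll about four boars for every three you need.

In the first two or three, count the strands and record angiograms and pressures on either side of each session, then again four weeks after the last. You are confirming that the branches stay shut and resting pressure approaches 50 mmHg.

At that point the right ventricle is not fibrotic and remains coupled to its arterial load, so validation in overt heart failure would need a different model. For your pressure comparison, use silk alone and book the paired scan and catheterization four weeks after session three.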